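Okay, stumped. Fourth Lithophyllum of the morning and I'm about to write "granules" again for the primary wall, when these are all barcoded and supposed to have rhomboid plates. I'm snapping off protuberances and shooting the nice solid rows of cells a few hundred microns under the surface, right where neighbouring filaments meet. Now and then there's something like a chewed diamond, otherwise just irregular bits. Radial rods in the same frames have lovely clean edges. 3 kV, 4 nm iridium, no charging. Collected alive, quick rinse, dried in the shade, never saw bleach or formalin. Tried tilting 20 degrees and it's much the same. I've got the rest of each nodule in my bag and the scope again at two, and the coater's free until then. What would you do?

I'd spend the two o'clock session on the hypothallus, where Lithophyllum's plates tend to be most regular. Those solid rows are perithallus, which often gives just your chewed diamonds and bits. Clean rods and such gentle handling give you no reason to change the coating or voltage.

1. Under a dissecting scope, pick two or three protuberances per nodule, ideally with conceptacles, plus crust still on its substrate if there is any. Stay close to the barcoded patch and avoid worn ends.

2. Split them lengthwise by starting a crack from the base with a blade, so it runs freely through the tip. This spares the delicate surface cells and tends to part the filaments.

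3. Mount both halves fracture up, keeping glue off the edges, and note which way the base faces. Puff off the dust and give them the same 4 nm of iridium. Bring this morning's stubs too, since they may already expose buried conceptacles.

4. At low power, find the basal cells on the substrate, or prostrate cells overgrowing a buried conceptacle roof near the pore canal (secondary hypothallus). Shoot between filaments at 30,000 to 50,000 times, focusing on an adjacent patch to spare the thin walls.

5. Look for the outer face of a cell, just outside the rods, with packed plates 0.3 to 0.4 µm across. My second suspect is that you're seeing broken plate edges, which a 20 degree tilt wouldn't rescue.

6. The tissue difference may not hold everywhere, so on your best fracture, compare several cells of each at the same magnification before moving to the other nodules.

If plates are clear only in hypothallus, score that tissue throughout. If they appear on wall faces everywhere, it was the view. Without hypothallus, try epithallial and meristem side walls, where grains alone mean "undetermined". If hypothallial faces are granular too, write "granules, hypothallus", and next time run a species with published rhomboids alongside, as yours may really differ.

For now, log this morning's four as "irregular, deep perithallus, primary form undetermined".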